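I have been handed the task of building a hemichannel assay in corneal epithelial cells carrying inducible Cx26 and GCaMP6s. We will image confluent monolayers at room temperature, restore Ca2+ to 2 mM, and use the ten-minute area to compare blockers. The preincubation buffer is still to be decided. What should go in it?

Whatever I use to prime the target will also bathe the rest of the cell, and I am measuring the cell's total reaction. Overdoing the priming could silence a secondary response that supplies most of the reading.

Cx26 keratinocytes show this: their add-back spike is followed by a large, slow wave, possibly intracellular amplification, which survives 60 µM Ca2+ but can be lost at 20 µM. I can only suspect the same of corneal cells. If it holds, minimal Ca2+ would hide differences between blockers.

I will therefore select for an intact response rather than maximal opening. Separate cultures will get 15 minutes at 20, 60 or 120 µM, with and without 100 µM flufenamic acid. I will look for a delayed wave and, if there is one, adopt the concentration that preserves it with the widest gap between blocked and unblocked areas.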